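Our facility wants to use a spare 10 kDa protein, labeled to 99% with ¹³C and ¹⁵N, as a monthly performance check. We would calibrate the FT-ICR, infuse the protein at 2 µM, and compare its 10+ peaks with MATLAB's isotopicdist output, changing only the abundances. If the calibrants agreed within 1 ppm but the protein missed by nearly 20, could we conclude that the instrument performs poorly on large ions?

Your test treats a computed value as the truth, although it comes from software working far from its home conditions. Assumptions buried in a program can fail when its inputs become extreme. A disagreement then shows only that one side is wrong, and people tend to accuse the hardware.

In your scheme, isotopicdist is the unverified side. You could record a failure every month, pay for needless servicing, or even adjust a sound calibration to match faulty numbers.

So that conclusion wouldn't follow. For intact proteins near full enrichment, this function can itself be off by more than 15 ppm. Its Fourier calculation is set up for natural abundance, which is probably why. The finding is thinly documented and has no established direction, so the sign of your offset wouldn't identify the culprit.

Recalculate the reference list with a direct centroid program such as emass. Run it once at 100%, and demand agreement well within 1 ppm with an independent sum: the unlabeled monoisotopic mass, plus 1.0033548 Da per carbon, plus 0.9970349 Da per nitrogen. Use its 99% centroids, converted to the 10+ ion, for the monthly comparison. Investigate the instrument or sample only if a mismatch survives that change.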